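PCR on nasal swabs is meant to identify sheep carrying a respiratory mycoplasma. However, the extracted material can inhibit amplification, possibly because it contains so much background DNA. Some animals test negative with neat extract and positive with a tenth as much.

The enzyme mix USER II is meant to open hairpin adapters during sequencing library preparation. It handles free adapters well, but opens few in a completed, heated ligation until the DNA is purified. An unknown leftover is probably responsible.

Both reactions are hampered by the very sample they are given.

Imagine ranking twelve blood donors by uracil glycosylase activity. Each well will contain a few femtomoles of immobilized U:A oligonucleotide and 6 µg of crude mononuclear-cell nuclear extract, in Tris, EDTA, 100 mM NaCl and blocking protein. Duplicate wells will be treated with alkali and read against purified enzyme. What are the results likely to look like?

A heavy dose of crude sample again meets a sensitive reaction, inviting inhibition that clean controls escape.

| Reaction | Suspected obstacle | Consequence |
|---|---|---|
| PCR | Background DNA | Missed carriers |
| Hairpin opening | Ligation leftovers | Little usable library |
| Uracil excision | Proteins bound over the substrate | Donors wrongly rated poor at repair |

Expect good standards, low donor values and an untrustworthy ranking. Neither earlier remedy transfers neatly, because dilution leaves excision faint and purification risks losing the enzyme being measured.

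For this assay, the weak response, which deteriorates above about 0.5 µg of extract, is corrected by competitor DNA, probably because it draws other proteins off the substrate. Salt and blocking protein are no substitute. Include 1 µg/ml herring sperm DNA in every donor and standard well from the beginning. Blood-cell extracts can then respond proportionally up to about 10 µg. Confirm with serial dilutions that 6 µg is within that range before ranking anyone.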